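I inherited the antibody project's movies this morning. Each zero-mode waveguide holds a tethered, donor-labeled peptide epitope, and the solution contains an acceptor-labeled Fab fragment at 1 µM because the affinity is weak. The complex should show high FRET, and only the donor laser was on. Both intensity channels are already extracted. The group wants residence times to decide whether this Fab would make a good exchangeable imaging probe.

My instinct is to threshold efficiency, but Fab adsorbed to the well will brighten the acceptor even with this illumination, faking visits and joining real ones. I need evidence that the donor dimmed too.

I'll score frames as A × (D − D0)², using acceptor A, donor D, and that peptide's median unbound donor level D0. Adsorption leaves D near D0, so it scores almost nothing. After discarding donor blinks and bleaching, I'll draw a separate cutoff for each trace, above its baseline noise. This approach is only lightly tested, so I'll verify that a nonbinding peptide with Fab stays quiet.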